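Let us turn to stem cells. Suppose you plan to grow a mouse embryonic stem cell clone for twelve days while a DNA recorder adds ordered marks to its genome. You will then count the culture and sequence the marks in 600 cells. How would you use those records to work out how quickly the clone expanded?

Marks accumulate in order and are inherited, recording ancestry and time. In HEK293T cells with DNA Typewriter, freezing a UPGMA tree and re-dating it with SciPhy more than doubles inferred growth, while fixing the sampling fraction at its counted value lowers constant-rate estimates. Neither effect is established in stem cells, but start by inferring topology and times together in SciPhy, with the fraction estimated. If that costs too much, multiply every UPGMA branch by twelve days over the root height, then fit growth. Either way, compare exp(12r), for net daily growth r, with your count.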